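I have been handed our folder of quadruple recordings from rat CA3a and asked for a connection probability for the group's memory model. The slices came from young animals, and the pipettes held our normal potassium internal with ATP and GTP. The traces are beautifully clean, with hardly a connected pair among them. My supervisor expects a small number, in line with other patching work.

I cannot call this sparse wiring yet. Spilled ATP and GTP may have suppressed transmission before recording began, and other laboratories could share that bias. The evidence is thin, so I need to test it. I will interleave standard and nucleotide-free pipettes in separate, matched slices, collecting about 500 directions each and watching for rundown. Then I will compare connections per tested direction, with intervals clustered by animal. Meanwhile, the folder supplies only a detection rate. For the model I will use 0.05 per ordered pair, probably an underestimate, and explore 0.01 to 0.15.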